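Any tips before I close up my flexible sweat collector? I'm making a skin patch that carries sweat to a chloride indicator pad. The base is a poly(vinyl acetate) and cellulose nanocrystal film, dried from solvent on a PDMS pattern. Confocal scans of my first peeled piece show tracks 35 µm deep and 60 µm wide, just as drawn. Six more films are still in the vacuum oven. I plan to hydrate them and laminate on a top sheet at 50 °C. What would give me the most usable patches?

Keep those six films on their molds and, once they are dry, heat-press film and mold together between PTFE sheets at 90 °C for an hour. Treat the top sheets likewise on their flat slabs. You will have to work out the pressure yourself, taking the gentlest that gets a trial piece through lamination.

Your peeled sample may well scan better than the pressed ones, but unpressed tracks tend to flatten when hydrated and bonded. Yours could finish around 9–18 µm deep. Pressed tracks begin a little shallower and keep their form.

Let everything cool before peeling. Give both layers a night in deionized water at 20 °C, then 15 minutes together at 50 °C. Slice a finished patch to see the real opening, and blow air through the others under water, rejecting any that fail to bubble or bubble anywhere except the outlets.

Resist widening the tracks for capacity. In implants, wet roofs can stick down at 100 µm despite pressing, while about 50 µm is safer. This guidance concerns a 15% nanocrystal blend, so inspect sections of your own patches after wear.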